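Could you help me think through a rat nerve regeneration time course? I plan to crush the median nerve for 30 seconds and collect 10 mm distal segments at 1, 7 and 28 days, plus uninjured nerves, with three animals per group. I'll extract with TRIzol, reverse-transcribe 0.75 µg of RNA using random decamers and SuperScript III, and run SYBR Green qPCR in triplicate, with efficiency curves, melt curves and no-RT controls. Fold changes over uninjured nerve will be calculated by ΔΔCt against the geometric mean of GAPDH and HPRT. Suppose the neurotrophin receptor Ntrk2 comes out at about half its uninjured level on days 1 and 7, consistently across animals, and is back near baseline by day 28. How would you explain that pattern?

A halving is only one cycle, so I'd look first at the denominator. Crush brings hypoxia and inflammation within hours, followed by Schwann cell proliferation and macrophage influx over roughly days 3–7. GAPDH responds to glycolytic demand and HPRT can rise with growth, so averaging them won't cancel a shared increase. A twofold rise is plausible and would produce your whole result, consistently across animals, fading as the nerve recovers.

Fixed RNA input doesn't fully rescue this. An intact segment weighs a few milligrams and yields very roughly 1–2 µg, while injured nerve may yield two or three times more by day 7. Unchanged Ntrk2 per segment could therefore look halved by dilution, although this explains day 1 less well.

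I wouldn't call this downregulation yet. Reference drift is a leading explanation, but Schwann cells could really lower their mostly truncated TrkB after losing axonal contact, and the ratio can't distinguish these. Compare raw Cts at equal input. If the references come up about a cycle earlier while Ntrk2 stays flat, the dip is normalization. If they hold and Ntrk2 comes a cycle later, its share of RNA really fell. Then renormalize to genes validated across all four groups, and use yield per segment to check dilution.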